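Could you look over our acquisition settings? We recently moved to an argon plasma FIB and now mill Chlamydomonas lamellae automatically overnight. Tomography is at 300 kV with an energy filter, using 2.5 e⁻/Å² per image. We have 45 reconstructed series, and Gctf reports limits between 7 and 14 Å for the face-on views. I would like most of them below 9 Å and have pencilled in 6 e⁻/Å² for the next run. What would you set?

I would keep your exposure and lower the final thickness in the milling recipe. Going to 6 e⁻/Å² should make Gctf more confident while leaving those limits about where they are. In lamellae, the reach of the fit follows local thickness, probably because the top and bottom sit at different defocus values and blur each other's outer rings. That geometry applies whichever ion did the cutting.

Measure the slab in each of your 45 tomograms, and plot the face-on resolution limit against that measurement, keeping the scores in their own column. Find where the trend crosses 9 Å and program the final polish to land a little thinner. If the plot is ambiguous, begin with a ceiling near 180 nm, which is only a working guide for averaging.

Run one batch before committing to the recipe, since the link with thickness is correlational. Confirm that the lamellae really came out thinner and that their limits moved. Should you still want to test 6 e⁻/Å², use equally thick areas and judge the outcome in ångströms.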